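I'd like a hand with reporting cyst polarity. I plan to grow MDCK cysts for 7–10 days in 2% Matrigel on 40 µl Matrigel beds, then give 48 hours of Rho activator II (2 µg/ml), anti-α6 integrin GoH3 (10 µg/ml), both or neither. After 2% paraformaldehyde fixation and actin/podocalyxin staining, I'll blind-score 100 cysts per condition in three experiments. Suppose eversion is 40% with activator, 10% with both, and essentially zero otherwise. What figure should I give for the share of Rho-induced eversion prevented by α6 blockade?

Report that α6 blockade prevented about 75% of Rho-induced eversion.

The activator raises eversion from essentially zero to 40%, so the induced effect is 40 percentage points. With GoH3 present, it raises eversion from essentially zero to 10%. The antibody therefore removes 30 of those 40 points, and (40 − 10)/40 is 75%. The 30-point difference is the absolute reduction, which is worth giving alongside the share you asked about.

The calculation would need adjusting if cysts everted spontaneously, or if the antibody disturbed polarity by itself, since some of the everted cysts would then have nothing to do with the activator. That is a reasonable thought for an integrin-blocking antibody, because matrix contact helps to orient MDCK polarity. However, your untreated and antibody-only groups both show essentially no eversion, so there is no background to subtract. All four groups also share the same matrix, fixation and blind scoring.

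For the uncertainty, calculate the share prevented within each experiment, as one minus the ratio of eversion with both agents to eversion with activator alone, and show the three values with their mean. If you score 100 cysts per condition in each experiment, the totals will be about 120 of 300 against 30 of 300. Counting error alone would then give a rough 95% interval of 64–83%. Variation between experiments could widen this, so base the reported interval on the three experiments, or on a binomial model that accounts for experiment.

You could write: "Anti-α6 integrin (GoH3, 10 µg/ml) reduced eversion induced by 48 hours of Rho activator II from 40% to 10% of cysts, a 75% relative reduction (three independent experiments, scored blind)."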